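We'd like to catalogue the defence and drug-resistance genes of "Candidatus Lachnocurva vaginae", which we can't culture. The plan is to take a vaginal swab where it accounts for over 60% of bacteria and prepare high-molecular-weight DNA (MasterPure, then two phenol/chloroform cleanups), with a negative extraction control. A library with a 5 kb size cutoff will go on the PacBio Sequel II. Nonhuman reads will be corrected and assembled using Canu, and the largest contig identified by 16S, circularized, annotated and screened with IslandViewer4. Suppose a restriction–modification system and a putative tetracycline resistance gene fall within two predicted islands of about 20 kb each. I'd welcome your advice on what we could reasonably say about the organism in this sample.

IslandViewer4 responds mainly to unusual sequence composition, mobility genes and, where relatives are available, regions missing from related genomes. DNA wrongly joined in from another vaginal bacterium could therefore look like an island, and a clean extraction control would not reveal it. However, each false 20 kb insertion would need two wrong junctions to survive correction and assembly of long reads from the dominant organism. If the islands were not really there, you would see reads clipped at their boundaries, abrupt coverage changes and reads joining the flanks directly. With adequate depth after removing human reads, two such errors in a circular assembly are unlikely. Mapping your existing reads back should show even coverage and reads crossing each junction into unique sequence, and would also reveal whether only part of the population carries an island.

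Annotation, in turn, responds to sequence similarity. A tetracycline resistance hit could be an inactive gene or a related protein with another function, particularly if it is a weak match to a transporter. A full-length, close match to a characterized determinant such as tet(M) is much more persuasive. This limits claims about phenotype, but your word "putative" already covers it for a gene catalogue. Likewise, intact restriction and methyltransferase genes support a predicted defence system without demonstrating protection against phage.

You could reasonably say: "The genome of 'Candidatus Lachnocurva vaginae' assembled from this sample encodes a predicted restriction–modification system and a putative tetracycline resistance gene within two predicted genomic islands of about 20 kb each, consistent with horizontal acquisition." Describe it as a circular metagenome-assembled genome representing the dominant population in this swab, and give the resistance gene's family, identity and alignment coverage. That supports genetic potential for defence and resistance, while leaving actual tetracycline susceptibility, present mobility of the islands and their prevalence across the species open.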